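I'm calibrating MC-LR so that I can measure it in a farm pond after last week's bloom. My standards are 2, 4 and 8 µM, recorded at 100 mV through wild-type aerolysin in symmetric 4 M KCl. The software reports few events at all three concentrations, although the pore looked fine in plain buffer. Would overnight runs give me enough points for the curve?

Your lowest standard is already forty times the usual 50 nM for this pore. Aerolysin collects MC-LR efficiently and is slow to let go, so micromolar amounts create double-level blockades that often jam it. Overnight runs would mostly record that jam.

Start with a clean chamber and calibrate from about 1 to 50 nM, keeping 100 mV. The ceiling above that range is unknown, so confirm in the raw current that each event has one level and clears. Dilute any pond sample that steps or sticks, and extend only the clean recordings.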